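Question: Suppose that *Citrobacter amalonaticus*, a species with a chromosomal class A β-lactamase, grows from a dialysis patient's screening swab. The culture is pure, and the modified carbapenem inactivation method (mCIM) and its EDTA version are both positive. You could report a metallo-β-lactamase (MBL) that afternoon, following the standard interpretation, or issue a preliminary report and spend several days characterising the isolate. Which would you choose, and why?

Model answer: Both tests attribute to one enzyme the behaviour of a huge living population. Sheer numbers can compensate for poor catalysis, and a treatment that holds back the population can be mistaken for one that blocks the catalyst.

Here the resident serine enzyme might empty the meropenem disk, and EDTA with meropenem might suppress the bacteria enough to spare it. The patient would be wrongly labelled an MBL carrier. The related *C. sedlakii* can test doubly positive with only its class A enzyme SED-1, although the mechanism is inferred. In *C. amalonaticus* this is a suspicion to be checked.

I would issue the preliminary report, maintain precautions, and obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene would confirm the standard reading. Susceptibility with negative PCR would not refute it, as some real MBL producers share that profile. I would then compare imipenem and imipenem-relebactam disks in the mCIM, alongside known serine and MBL strains. Relebactam should restore the zone for a serine enzyme that it inhibits, and leave an MBL's unchanged. Any remaining doubt calls for sequencing before precautions end.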